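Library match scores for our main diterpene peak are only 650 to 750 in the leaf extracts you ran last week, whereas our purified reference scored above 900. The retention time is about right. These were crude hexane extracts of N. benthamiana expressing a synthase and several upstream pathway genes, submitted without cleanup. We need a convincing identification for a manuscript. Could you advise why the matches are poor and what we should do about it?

The likeliest cause is co-eluting leaf material adding ions to your spectrum. A weak or overloaded peak would also lower the score, but a related diterpene isomer remains possible.

First, subtract the adjacent background or deconvolute in AMDIS, and check that the main ions peak together. Extra ions suggest contamination, missing minor ions suggest too little sample, and fronting calls for dilution. If your product is taxadiene and your genes include HMGR, check the leading edge for m/z 218, 203, 175 and 147, since HMGR raises a host compound that nearly co-elutes on HP-5ms. If the score stays low, pass the extract through a short silica plug (hexane for a hydrocarbon, adding ethyl acetate if oxygenated) and rerun at 2 to 3 °C per minute.

For the manuscript, show matching spectra and retention indices against your reference, a single symmetrical peak on co-injection, and a control lacking only the synthase. If differences persist, try a more polar column or purify about a milligram for NMR.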